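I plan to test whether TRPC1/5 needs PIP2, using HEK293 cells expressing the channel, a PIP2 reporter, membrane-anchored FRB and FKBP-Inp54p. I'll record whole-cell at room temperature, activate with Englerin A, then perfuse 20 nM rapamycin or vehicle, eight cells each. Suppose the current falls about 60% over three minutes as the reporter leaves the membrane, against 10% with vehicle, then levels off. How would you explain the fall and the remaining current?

Rapamycin joins FKBP to FRB, bringing Inp54p to the plasma membrane, where it converts PI(4,5)P2 to PI4P. This produces neither diacylglycerol nor IP3, so it avoids the protein kinase C and calcium signals that complicate receptor-driven depletion. The vehicle cells show that rundown and desensitisation account for only about 10%. Treated cells retain 40% against 90%, giving a specific loss of roughly 55%.

The vehicle does not control for rapamycin acting on the channel, either directly or through endogenous FKBP12 and mTOR. To overturn the reading, however, such an action would have to remove about half the current within three minutes at 20 nM, while also keeping pace with the reporter. Direct channel effects of rapamycin generally require micromolar concentrations, and although 20 nM does inhibit mTOR, there is no evident route from that to such rapid, strong inhibition in a dialysed cell. This explanation is unlikely, and phosphatase-dead Inp54p would be a simple confirmation.

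The plateau needs more care, because reporter departure does not mean that PIP2 has reached zero. Lipid kinases can keep converting PI4P back to PIP2 if ATP is available, and a channel that binds the lipid more tightly than the reporter can remain partly occupied. Ordinary leak could also contribute, but it would have to be unusually large to explain 40% of a robust Englerin A response.

The fall is best explained by PIP2 depletion, showing that TRPC1/5 needs PIP2 to sustain its full Englerin A-evoked activity. The remainder most likely comes from channels supported by residual PIP2 at a new balance of synthesis and hydrolysis, possibly with some support from PI4P or reduced opening without PIP2. It does not establish a PIP2-independent fraction. Pico145 would confirm that the remainder is channel current, while deeper depletion and rescue with pipette diC8-PIP2 would test the lipid explanation.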